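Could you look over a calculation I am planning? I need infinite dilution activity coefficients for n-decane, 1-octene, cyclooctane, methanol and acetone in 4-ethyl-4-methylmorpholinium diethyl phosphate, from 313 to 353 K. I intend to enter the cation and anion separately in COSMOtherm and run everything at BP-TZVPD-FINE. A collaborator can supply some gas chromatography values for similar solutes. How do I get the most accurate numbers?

Split your list by family. FINE suits methanol and acetone, but expect it to inflate decane about tenfold and your other hydrocarbons four- to sixfold. Make BP-SVP-AM1 your first choice for those three, since it gets closest despite reading low. Not every lab finds the same ordering, so let your collaborator's data settle it.

1. Request measured values for two or three solutes from each of your five families.
2. Predict them with BP-SVP-AM1, BP-TZVP and FINE, building separate solute and ion files for each. The cheapest level needs AM1 geometries and then BP/SVP COSMO single points.
3. Because your ions are separate, divide the coefficients by two unless COSMOtherm has already put them on the ion-pair basis. That factor can change which level wins.
4. Work out the root mean square of ln(predicted/measured) by family and level. Getting the solutes in the right order proves little, because even tenfold errors can leave the order intact.
5. Run each target at its family's best level, keeping FINE in a tie. Wherever all three miss by too much, ask your collaborator to measure the target.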